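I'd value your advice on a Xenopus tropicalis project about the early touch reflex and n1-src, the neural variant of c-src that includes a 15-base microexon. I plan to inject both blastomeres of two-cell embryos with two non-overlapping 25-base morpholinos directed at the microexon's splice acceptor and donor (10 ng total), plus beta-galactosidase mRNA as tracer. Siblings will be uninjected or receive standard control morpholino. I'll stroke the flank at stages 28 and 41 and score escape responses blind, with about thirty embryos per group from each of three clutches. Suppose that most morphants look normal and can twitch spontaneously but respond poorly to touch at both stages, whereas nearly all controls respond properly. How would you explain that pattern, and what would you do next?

Splice-blocking morpholinos mask splice sites without cleaving the RNA. Might these also deplete c-src, given the shared precursor? That would require substantial intron retention or cryptic splicing. Here, both target the microexon's own junctions, leaving the flanking exons' sites available, and skipping those 15 bases simply produces normal c-src mRNA. The expected outcome is loss of n1-src with c-src preserved.

Your pattern therefore suggests that n1-src is needed to build or operate the touch circuit. Spontaneous twitching shows that muscle and at least some motor output work, pointing towards Rohon-Beard sensory neurons or their connecting interneurons. Persistence at stage 41 argues against a brief developmental delay.

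Next, confirm the splice switch by RT-PCR across the microexon, and attempt rescue with a titrated dose of n1-src mRNA. Then inject one blastomere and compare the two sides for neural beta-tubulin expression at neural plate stages, followed by axon staining in tailbuds. Fewer primary neurons would indicate a differentiation defect, whereas normal numbers would direct you towards axon growth or synaptic function.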